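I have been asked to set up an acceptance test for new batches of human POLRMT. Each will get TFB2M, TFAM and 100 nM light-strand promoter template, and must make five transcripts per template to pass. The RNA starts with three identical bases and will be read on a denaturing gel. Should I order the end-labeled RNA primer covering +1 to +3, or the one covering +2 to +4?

The two are the same length, so I am really choosing where a very short primer sits on a run of one base. My instinct is to end it on the first different base, fixing the register. But a pairing diagram only tells me where an oligo can bind. Whether an initiating polymerase will carry it into a long transcript is a separate matter.

Here the label reaches the run-off band only through productive priming. A bad primer would lower the apparent yield of every batch, by an amount I can't predict, and with a fixed pass mark I might discard good enzyme.

At this promoter my instinct is known to be wrong, although the reason isn't known. The +2 to +4 trimer primes poorly, while the homopolymeric +1 to +3 trimer extends efficiently and specifically. A dinucleotide is no fallback, since it slips or makes a dead end. I'll order +1 to +3, label its 5′ phosphate, confirm full-length product with all four NTPs, and raise its concentration until yield plateaus before judging any batch.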